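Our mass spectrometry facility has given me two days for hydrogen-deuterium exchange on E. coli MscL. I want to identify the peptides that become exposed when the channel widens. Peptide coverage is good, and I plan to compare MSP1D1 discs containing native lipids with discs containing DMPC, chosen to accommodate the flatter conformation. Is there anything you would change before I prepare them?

Your DMPC sits inside a scaffold, where bulk thickness can predict the wrong state. You would probably compare two closed samples. Substitute DSPC, which favors expanded MscL in discs despite its longer chains. Assemble protein, scaffold and lipid at a 1:1:80 molar ratio for 40 minutes at room temperature, far below DSPC's melting point, then remove detergent overnight at 4 °C. The mechanism is unsettled, so screen by DEER for departure from closed distances before your booking. During exchange, look for greater uptake around the pore entrance than in native lipids.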